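A metabolic engineer who finds every antibiotic scaffold carrying its sugar would naturally call the sugar supply adequate. Yet I read that installing the sugar pathway can depress total output, for unknown reasons, and that eliminating other consumers of the sugar precursor can still increase production substantially.

My proteomics reading offers a clearer contest. Doubtful sequences in a search database can steal spectra from the true peptides. Throwing out those matches afterward doesn't return the spectra, so one has to filter and search again. In both cases, an apparently sound process loses output to a competing claim.

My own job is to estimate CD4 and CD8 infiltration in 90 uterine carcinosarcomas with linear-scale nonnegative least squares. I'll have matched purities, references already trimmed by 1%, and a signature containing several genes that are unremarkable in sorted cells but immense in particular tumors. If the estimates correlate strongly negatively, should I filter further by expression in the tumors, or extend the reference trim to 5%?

I too have rival claims on one source. T cell signal is my precursor or spectrum, and the similar subset profiles compete for it. An immense gene dominates squared error, handing extra signal to one profile and shortchanging the other. I could mistake that transfer for two kinds of immune response. I can't delete a rival, since I want both, but I can delete the genes that bias the decision.

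I'll filter by the tumors, because a deeper reference trim can still miss genes that are moderate there. If r ≤ -0.3, I'll take each tumor's leading signature gene, remove the combined set from all tumors and references, and solve again, repeating until r exceeds -0.3. Having selected that correlation myself, I'll need staining for validation. I'll combine the subsets only if pruning fails or uses up their markers.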